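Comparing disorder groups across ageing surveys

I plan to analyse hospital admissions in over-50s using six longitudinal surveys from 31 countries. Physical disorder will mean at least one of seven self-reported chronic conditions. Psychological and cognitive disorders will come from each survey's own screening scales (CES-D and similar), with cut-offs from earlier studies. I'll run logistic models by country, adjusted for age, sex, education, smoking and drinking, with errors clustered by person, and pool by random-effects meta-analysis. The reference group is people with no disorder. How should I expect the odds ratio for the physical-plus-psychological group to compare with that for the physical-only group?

Both odds ratios share the same reference group, so the comparison comes down to whether people with a physical condition are admitted more often when they also screen positive for psychological problems. There are good reasons to think so. Depression can impair self-care and adherence, and it also accompanies more severe, painful or disabling illness.

The cut-offs deserve a look, because different scales and languages will not identify quite the same people. Misclassification unrelated to admission would mostly mix your two groups and narrow the gap. To erase it, the screens would have to be nearly uninformative, and to reverse it they would have to select healthier people as distressed. Neither is plausible for established scales. Thresholds will affect the size of the estimate and the heterogeneity between countries, which you can check by moving them a point either way, but they are unlikely to change the order.

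The other issue is that "at least one condition" covers everything from treated hypertension to several serious diseases. Your combined group will probably be physically sicker, and items about sleep and effort can pick up that illness or a recent admission. This could explain a fair share of the gap. It pushes in the expected direction, however, and matters mainly if you claim that psychological disorder causes the extra admissions. Adjusting for condition count and using disorder status from the preceding wave would probably shrink the difference without removing it.

Expect the physical-plus-psychological odds ratio to be higher, with both above one. As a rough guide, I would anticipate about 2 for physical-only and around 3 for the combined group, with smaller countries occasionally out of order. To test the difference, estimate the direct contrast within each country and pool that, since the two odds ratios are correlated through their shared reference group.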